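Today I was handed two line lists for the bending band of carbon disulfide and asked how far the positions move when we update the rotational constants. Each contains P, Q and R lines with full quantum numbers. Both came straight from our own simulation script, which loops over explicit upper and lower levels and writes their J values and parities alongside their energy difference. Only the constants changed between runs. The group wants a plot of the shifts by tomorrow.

I should join directly on the full quantum numbers and subtract the positions. I would first identify lines by lower state, wavenumber and intensity if upper J depended on a compiled database's branch letters, since those can be wrong even when the positions are right. Here each position was calculated from the very levels written beside it, and nothing has relabelled them since. I will therefore make the ordinary join, with no wavenumber window to hide large shifts, and plot new minus old position against J for each branch.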